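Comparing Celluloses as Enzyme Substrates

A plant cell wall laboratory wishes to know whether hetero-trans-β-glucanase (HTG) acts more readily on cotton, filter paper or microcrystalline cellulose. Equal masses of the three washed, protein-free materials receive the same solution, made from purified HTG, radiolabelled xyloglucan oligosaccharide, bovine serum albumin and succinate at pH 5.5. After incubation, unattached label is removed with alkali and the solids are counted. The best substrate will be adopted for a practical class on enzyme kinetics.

Enzymes are normally assayed at their pH optimum, although that setting can conceal the effect of a helper protein. Bacterial expansin, for example, barely stimulates HTG at pH 5.5 but does so clearly at 4.5, so its assay pH must be chosen by comparing reactions with and without it. The present mixtures contain no expansin, and only HTG's own activity is being compared. The optimum is therefore appropriate. Retain pH 5.5 and the albumin, incubate triplicates within the linear range, subtract each material's inactive-enzyme blank, and rank the substrates by net counts per milligram.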